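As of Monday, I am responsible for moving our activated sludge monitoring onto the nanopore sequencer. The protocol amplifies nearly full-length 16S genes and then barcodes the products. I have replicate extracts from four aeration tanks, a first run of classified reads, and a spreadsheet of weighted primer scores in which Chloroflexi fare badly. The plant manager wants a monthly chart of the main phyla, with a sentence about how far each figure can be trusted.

My first impulse is to label Chloroflexi as undercounted, but do I know that? Long reads still come from a competitive PCR. With starting share p and fold amplification a, a group's share of the product is pᵢaᵢ / Σ(pⱼaⱼ). The spreadsheet knows nothing about that denominator, or about which lineages live in our tanks. Chloroflexi could be overcounted.

What I need most is a separate measurement of these extracts. I'll set up qPCR for Chloroflexi, the other major groups and total bacteria, with plasmid standards, and inspect efficiencies and melting curves. Group copies over total copies gives my reference share. Read share over reference share gives a ratio, and I'll take high ratios as seriously as low ones wherever they differ from one by more than the replicates vary.

I'll add unweighted mismatch totals to the spreadsheet as well. They may fit the reads better, but support for that is sparse and might not extend to this protocol, so I'll compare both columns with my ratios. The manager's notes will describe measured disagreement, with shotgun sequencing to check any large gap that could be the qPCR's fault.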